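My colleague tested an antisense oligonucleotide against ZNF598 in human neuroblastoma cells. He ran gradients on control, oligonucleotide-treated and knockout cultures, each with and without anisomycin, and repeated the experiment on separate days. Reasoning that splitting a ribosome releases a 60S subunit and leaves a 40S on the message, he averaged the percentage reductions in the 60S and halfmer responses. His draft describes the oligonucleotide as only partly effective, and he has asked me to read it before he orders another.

Cells lacking ZNF598 still make halfmers when given anisomycin, so even a perfect oligonucleotide would not be expected to remove them. If they did not change at all, his equally weighted score would stop at about half. The draft's conclusion does not yet follow.

He should reanalyse the traces for what the knockout does suppress, namely the loss of polysomes and the gain of both 60S and 80S. After setting the shoulders aside for separate reporting, he should express those three areas as fractions of total ribosomal absorbance. With Δ defined as stressed minus unstressed, inhibition for each is 100 × (Δcontrol − Δoligonucleotide)/(Δcontrol − Δknockout). He can average those whose controls separate clearly beyond noise, confirm that they agree, and estimate error across days.

I would also check that the oligonucleotide leaves unstressed profiles alone and has no effect in the knockout, since reduced ribosome loading could imitate inhibition. This score has not been validated for knockdowns, but he should try it before ordering anything.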